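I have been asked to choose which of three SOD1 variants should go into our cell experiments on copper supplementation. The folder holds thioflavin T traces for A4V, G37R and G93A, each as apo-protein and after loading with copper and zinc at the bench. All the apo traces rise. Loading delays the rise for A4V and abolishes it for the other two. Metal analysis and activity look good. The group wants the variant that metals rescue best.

A ranking would assume that loading changed only the metals. These variants have free cysteines, which added copper can oxidize for good without spoiling metal content or activity. I could end up ranking bench damage.

I need unstripped protein for each variant, with its occupancy measured. I'll label it alongside the apo and loaded stocks (0.5 mg/ml protein, 3 mM fresh 5 kDa maleimide-PEG, 1% SDS, pH 7, 37 °C, three hours) and compare upward shifts on SDS-PAGE. If shifts are lost, I'll look for +32 or +48 Da species and try relabeling after reduction and desalting.

Then I'll see whether loaded protein aggregates where unstripped protein does, shaking with a Teflon bead at 37 °C in 0.1 M TCEP at pH 7. I'll also strip the loaded stocks again, since thiol loss alone wouldn't prove what blocked aggregation.

A rescue counts if thiols are intact and aggregation returns on stripping. Failing that, I'll rank on unstripped versus apo-protein, with occupancies alongside. The cell work should wait for this.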